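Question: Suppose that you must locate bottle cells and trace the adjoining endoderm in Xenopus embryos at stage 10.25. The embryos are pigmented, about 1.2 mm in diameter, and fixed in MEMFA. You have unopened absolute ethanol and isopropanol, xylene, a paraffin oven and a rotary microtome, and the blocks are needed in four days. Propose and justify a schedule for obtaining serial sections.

Model answer: Water in the alcohols is a common cause of bad blocks, but unopened absolute stocks make that unlikely. The harder issue is that the specimen is both tiny and densely packed, and these properties suggest opposite timings. Short distances speed the replacement of one liquid by another, whereas close packing can slow it, so a time chosen from diameter alone may leave the centre untreated.

The packing here is yolk. Half an hour of clearing probably leaves alcohol within it, which would hinder wax entry, although this has not been demonstrated. The endoderm could then fragment and lose its connection with the bottle cells.

The right duration can't be calculated from this argument. It comes from qualitative experience that early Xenopus embryos section better after overnight clearing, contrary to the general rule that long xylene treatment makes tissue brittle. I would hold the embryos in 70% ethanol for 24 hours, and dehydrate for an hour in absolute ethanol and an hour in isopropanol. I would clear in pure xylene for 12–16 hours, infiltrate at 65°C for one hour, and cut at 8–10 μm, starting with spare siblings to verify that the yolk holds.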